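A mould that still makes a compound after losing the regulator LaeA seems not to need LaeA for it. That reading can be wrong. Some compounds persist in the mutant on rich agar but vanish on leaner agar, possibly because rich food switches on their synthesis by another route.

Similarly, Arabidopsis seedlings slightly short of the hormone auxin can grow nearly normal roots on flat plates under constant light. On upright plates, given three dark days and then four light ones, their roots wander and the tips degenerate. Nobody knows why.

In both cases, undemanding conditions let a defective organism pass for a sound one.

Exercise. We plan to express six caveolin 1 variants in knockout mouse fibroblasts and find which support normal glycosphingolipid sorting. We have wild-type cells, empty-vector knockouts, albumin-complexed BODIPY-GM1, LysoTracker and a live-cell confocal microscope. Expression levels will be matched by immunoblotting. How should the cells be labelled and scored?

Solution. Each variant will be judged by whether its cells look normal, which means something only if cells with no working protein look abnormal. Where little is asked of a pathway, its absence may leave no trace.

A brief lipid pulse would be our rich agar or flat plate. Caveolae bud slowly, and other routes probably dominate early uptake, so even a useless variant could pass. The analogies cannot supply the revealing condition, which has to be known for these cells: missorting can emerge after prolonged lipid excess.

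Incubate with 5 µM probe for 3 hours at 37 °C, wash, and chase for 1 hour, adding 20 nM LysoTracker near the end. Score the fraction of each cell's BODIPY signal in lysosomes. Results differ between laboratories, so first confirm that empty-vector knockouts accumulate more there than wild type. Run a 15-minute uptake alongside, in which all lines should match, and rank the variants on the loaded cells alone.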